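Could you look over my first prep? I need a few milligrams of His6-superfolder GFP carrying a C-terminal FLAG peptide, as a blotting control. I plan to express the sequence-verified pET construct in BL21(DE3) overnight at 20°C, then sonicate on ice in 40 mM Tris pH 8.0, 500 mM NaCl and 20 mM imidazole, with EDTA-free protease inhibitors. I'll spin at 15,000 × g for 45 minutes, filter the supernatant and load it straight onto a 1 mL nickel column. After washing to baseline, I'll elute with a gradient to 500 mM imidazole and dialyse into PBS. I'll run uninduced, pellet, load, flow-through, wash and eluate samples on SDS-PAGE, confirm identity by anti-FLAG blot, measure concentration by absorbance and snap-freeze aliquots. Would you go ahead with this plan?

Let's follow the protein through and ask whether anything else could pass for it. Nickel binds exposed histidines, so some host proteins will come along, but 20 mM imidazole and a gradient should remove most, while 500 mM salt discourages ionic sticking. Tris can weaken nickel binding, though 40 mM is normally tolerated, and the inhibitors contain no EDTA to strip the column.

Yield is unlikely to limit us. Superfolder GFP is very soluble, and overnight expression at 20°C favours folding and chromophore maturation. A 1 mL column holds roughly ten milligrams or more, comfortably above our needs. Spinning and filtering should protect it from debris, and the green colour will show where the protein goes.

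Colour alone cannot tell us that the FLAG peptide survived, because a clipped protein would still glow and could still bind nickel. However, BL21(DE3) lacks two troublesome proteases, lysis is cold and inhibited, and the anti-FLAG blot tests for the tag directly. If the tag were absent, we would see a strong stained band without matching blot signal. A cross-reacting host band should also appear in the uninduced lane and fail to track the green fractions. A little clipping might go unnoticed, but would hardly matter for a routine blotting control.

Absorbance at 280 nm also responds to imidazole impurities, nucleic acids and other proteins. We measure after dialysis, which removes the imidazole, while high-salt washing reduces nucleic acid and the gel shows protein contamination. The chromophore adds some absorbance, but the estimate should be adequate for this purpose. Finally, incompletely denatured GFP can migrate oddly, which ordinary heating in SDS sample buffer resolves, and this protein generally tolerates PBS and snap-freezing well.

Yes, I would go ahead as planned. The remaining risks are small, and the samples you already intend to run would expose those that matter. I am confident this will give you a usable control.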